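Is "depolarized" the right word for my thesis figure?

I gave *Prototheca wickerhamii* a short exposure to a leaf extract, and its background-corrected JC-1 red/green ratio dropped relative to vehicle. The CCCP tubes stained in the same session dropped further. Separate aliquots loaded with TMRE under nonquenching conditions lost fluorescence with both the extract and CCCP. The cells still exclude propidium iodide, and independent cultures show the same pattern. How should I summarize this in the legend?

"Depolarized" is fine here. The time to withhold that word is when the uncoupler control is absent, does nothing or pushes the JC-1 ratio upward. That last behavior can occur in *P. wickerhamii*, and it leaves the direction of any potential change unknown. It should not be presumed for every strain and protocol, though.

Your CCCP tubes went down under the very conditions used for the extract, which is the deciding fact. TMRE also agrees and responds correctly to the uncoupler, so you already have confirmation from another probe. Propidium iodide exclusion makes gross membrane leakage an unlikely explanation.

Go ahead with the ordinary analysis. For each culture, express the extract's red/green ratio as a fraction of its matched vehicle ratio, and do likewise for CCCP. Show the individual values, with TMRE in a neighboring panel. Keep the axis in relative fluorescence terms, as you have not calibrated it in millivolts.

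A suitable legend is, "Leaf extract depolarized mitochondria, as indicated by reduced JC-1 ratio and TMRE fluorescence. CCCP served as the depolarization control."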